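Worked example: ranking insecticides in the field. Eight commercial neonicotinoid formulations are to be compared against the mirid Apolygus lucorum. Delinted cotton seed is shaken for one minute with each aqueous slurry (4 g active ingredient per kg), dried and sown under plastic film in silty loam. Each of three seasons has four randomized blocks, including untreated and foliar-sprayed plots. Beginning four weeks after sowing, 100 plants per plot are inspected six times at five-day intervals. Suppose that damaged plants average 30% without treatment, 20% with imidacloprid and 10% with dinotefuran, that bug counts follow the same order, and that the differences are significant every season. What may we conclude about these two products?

The insecticide sits directly on delinted seed, so it is natural to wonder whether it reduces emergence. A thinner stand could change both how attractive a plot is and how many bugs share each plant.

To explain this result, however, the stands would have to differ substantially, including between the two treated groups. That is unlikely. A dose of 4 g per kg is within the ordinary range for neonicotinoids on cotton seed, which generally tolerates them well, and both products receive the same brief wetting and drying. Damage is also scored on 100 plants per plot, so a few missing seedlings do not directly lower the score. If similar numbers of bugs arrived in a thinner stand, each plant would carry more of them, making the treatment look worse. Modest gaps are therefore a poor explanation for a twofold difference between products, with the same ranking in three seasons of randomized blocks.

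We may conclude that both seed treatments protect cotton against Apolygus lucorum, and that the dinotefuran formulation does so better at the same dose of active ingredient. Relative to untreated plots, imidacloprid reduces the proportion of damaged plants by (30 − 20)/30, or about 33%, while dinotefuran reduces it by (30 − 10)/30, or about 67%. Dinotefuran thus leaves half as many plants damaged as imidacloprid does. The matching order of bug counts supports the interpretation that the plants suffer less because the pest is being suppressed.

The six inspections span roughly days 28 to 53 after sowing, so the ranking describes early-season protection under these growing conditions. For that purpose, dinotefuran is the better choice of the two.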